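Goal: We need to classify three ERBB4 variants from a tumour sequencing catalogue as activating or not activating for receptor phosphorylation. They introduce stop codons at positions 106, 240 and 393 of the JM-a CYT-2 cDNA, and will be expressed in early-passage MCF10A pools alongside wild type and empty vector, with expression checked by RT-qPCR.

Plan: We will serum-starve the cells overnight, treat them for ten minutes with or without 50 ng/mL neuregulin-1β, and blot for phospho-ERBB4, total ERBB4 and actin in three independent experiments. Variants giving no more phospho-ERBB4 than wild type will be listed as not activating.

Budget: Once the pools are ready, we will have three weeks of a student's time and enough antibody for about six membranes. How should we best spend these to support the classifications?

All three stops fall in the extracellular region of ERBB4. The membrane-spanning helix begins at about residue 650, and the kinase domain and phosphorylated tail lie beyond it. Even our longest variant should therefore make only part of the ectodomain, which would be secreted or degraded. A phosphorylation blot is informative for missense variants, where there is a whole receptor whose activity could rise or fall. Ours lack the very tyrosines that the phospho-antibody detects.

We should expect all three to look like empty vector, with or without neuregulin. If our total ERBB4 antibody recognises the tail, it will miss them too. RT-qPCR could still look healthy, since a cDNA generally escapes the splicing-dependent decay that removes nonsense transcripts, but that would tell us nothing about protein. Three repeats would give us the same blank lanes that failed protein expression would give.

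Could a variant activate by some other route? Reading through the stop would yield a trace of nearly normal receptor, which is very unlikely to outdo overexpressed wild type. Restarting translation downstream would give a product without a signal peptide, probably in small amounts. A fragment might conceivably act on an intact receptor, but MCF10A cells have little endogenous ERBB4, so our pools would be a poor test of that. None of the fragments retains the complete ligand-binding region either, and any residual binding would more plausibly soak up neuregulin than enhance its effect.

The more realistic risk is clerical. If a catalogue entry was miscopied, or is actually a missense change, this reasoning would not apply to it. Confusion between the usual isoforms would not matter, because the juxtamembrane and cytoplasmic splice differences lie well downstream of all three positions.

We can be very confident of the classifications without the blots, so we should give the student an afternoon to confirm the three stops against the original catalogue entries and our construct sequences. We should then list them as "not activating, inferred from truncation before the transmembrane and kinase domains", stop making these pools, and keep the antibody and the three weeks for variants that encode a full receptor.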